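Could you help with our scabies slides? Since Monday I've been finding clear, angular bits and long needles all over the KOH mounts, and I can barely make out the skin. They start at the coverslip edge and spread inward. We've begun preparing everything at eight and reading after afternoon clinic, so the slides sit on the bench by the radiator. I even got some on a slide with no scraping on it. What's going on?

Your mounts are drying out, and the KOH is crystallising, along with carbonate formed from the air. Hours by the radiator explain the spread from the edges, and the blank slide shows it isn't coming from the skin.

- Read within about 15 to 30 minutes of adding KOH, away from the heat.
- To keep afternoon reading, store scrapings dry and add KOH just beforehand, or mount in mineral oil, which won't dry and preserves faecal pellets.
- To rescue a slide, run a drop of water under the coverslip and let the crystals dissolve.

If a fresh blank shows crystals within minutes, replace the KOH and keep it tightly capped. Treat negatives from obscured slides since Monday as unreadable, and rescrape patients who are still suspected.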